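**Uneven recovery**

An analytical chemist would naturally assume that a cartridge which recovers most compounds from urine will recover one more. Yet some acidic or phenolic compounds barely emerge under conditions that suit the others, possibly because the solvent cannot release them from the packing.

An immunologist might similarly trust a sterilising filter because ordinary bacterial broth still stimulates immune cells after passing through it. Material from enzyme-killed bacteria can nevertheless lose its activity, possibly through trapped aggregates. In either case, a cleanup that spares one substance can strip out another.

**Worked case**

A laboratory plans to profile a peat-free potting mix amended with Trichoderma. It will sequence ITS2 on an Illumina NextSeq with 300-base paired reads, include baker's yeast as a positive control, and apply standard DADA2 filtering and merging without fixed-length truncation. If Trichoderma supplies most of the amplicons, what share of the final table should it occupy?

Here too, a mixture passes through a cleanup vouched for by a different target. The software corresponds to the cartridge, and the yeast to the reassuring broth. Any fungus whose reads are unusually poor will be underreported, however well the control performs.

With 250-base reads from ant gardens, Trichoderma quality can plunge around base 125. The reason is unconfirmed, and the effect on this instrument can only be suspected. If it occurs, the share could approach zero, falsely suggesting that the amendment failed.

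Such reads are usable once their damaged ends are cut away, provided that this precedes filtering. Add a mock community containing the Trichoderma strain. Remove primers, apply Trimmomatic's SLIDINGWINDOW:5:20 in paired-end mode, and then filter, denoise and merge. Compare with the original workflow. If the genus rebounds, use window trimming for every sample, checking that long amplicons still merge.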